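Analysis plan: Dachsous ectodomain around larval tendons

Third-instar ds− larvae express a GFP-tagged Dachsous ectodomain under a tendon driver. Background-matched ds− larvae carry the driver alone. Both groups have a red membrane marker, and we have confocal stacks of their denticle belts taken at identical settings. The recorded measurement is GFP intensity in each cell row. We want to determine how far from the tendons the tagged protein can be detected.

We will compare expressing larvae directly with driver-only larvae.

When range is inferred from denticle polarity, distant cells may shift even though signalling is impossible. That calls for the same transgene in larvae lacking its partner Fat, with a separate baseline. Here we measure the tag itself and attribute no cellular response to it. Driver-only animals supply the relevant background, so the two existing genotypes suffice.

1. We will code the stacks and assign distances from cell outlines, allowing for tendon gaps and irregular rows.
2. We will average intensity by row within each larva, treating larvae as the replicates.
3. We will subtract the driver-only mean for the matching row, because cuticle autofluorescence can vary across a belt, and calculate confidence intervals.
4. We will report the greatest distance at which fluorescence clearly exceeds background. Row 3 will be listed separately because it lies between two sources.

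The result will be stated as the extent of detectable tag, within the microscope's resolution and sensitivity. It will carry no claim about how far cells repolarise.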